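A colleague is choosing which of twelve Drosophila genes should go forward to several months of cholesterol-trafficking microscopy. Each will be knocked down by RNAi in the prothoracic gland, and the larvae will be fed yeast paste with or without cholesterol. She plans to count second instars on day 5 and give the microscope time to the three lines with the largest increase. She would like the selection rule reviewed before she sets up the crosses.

Most people would rank by that first molt too, but it could fill the shortlist with genes unrelated to trafficking. Cholesterol also takes most larvae with a broadly weakened ecdysone pathway to a small second instar, and some get there without it.

She should add an ecdysone group for every line, record the furthest stage reached, and compare the cholesterol and ecdysone groups at the third instar, using unsupplemented larvae as the baseline. The cholesterol plates should then be kept under observation. The microscope time should go to lines in which cholesterol restores normal development.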